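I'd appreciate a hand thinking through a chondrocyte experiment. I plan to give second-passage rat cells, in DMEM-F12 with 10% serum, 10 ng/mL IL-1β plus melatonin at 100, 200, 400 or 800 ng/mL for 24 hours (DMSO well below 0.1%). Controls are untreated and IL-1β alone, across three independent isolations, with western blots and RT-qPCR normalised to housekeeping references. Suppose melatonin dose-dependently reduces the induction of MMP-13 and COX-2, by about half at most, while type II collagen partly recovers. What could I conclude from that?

Falling MMP-13 and COX-2 could in principle reflect injured cells, so it helps to convert your doses. They come to about 0.4–3.4 µM melatonin, far below the high micromolar to millimolar range where toxicity usually becomes a concern. Your IL-1β exposure is routine, particularly in 10% serum. To halve normalised signals, injury would have to be substantial and selective, since simple cell loss also removes the housekeeping references. Recovery of type II collagen argues further against it, because damaged chondrocytes should make less.

The missing vehicle control is also a small matter. DMSO can dampen inflammatory responses, but well below 0.1% it is very unlikely to halve them, and you can easily match it across wells.

You could conclude that melatonin dose-dependently and partly counteracts the inflammatory and catabolic marker response to IL-1β in these rat chondrocytes, while partly preserving type II collagen expression. Agreement between RNA and protein across your three isolations would support that well. The conclusion applies to passaged cells over 24 hours, at concentrations well above circulating levels, and identifying the pathway or showing cartilage protection in a joint would take further experiments.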